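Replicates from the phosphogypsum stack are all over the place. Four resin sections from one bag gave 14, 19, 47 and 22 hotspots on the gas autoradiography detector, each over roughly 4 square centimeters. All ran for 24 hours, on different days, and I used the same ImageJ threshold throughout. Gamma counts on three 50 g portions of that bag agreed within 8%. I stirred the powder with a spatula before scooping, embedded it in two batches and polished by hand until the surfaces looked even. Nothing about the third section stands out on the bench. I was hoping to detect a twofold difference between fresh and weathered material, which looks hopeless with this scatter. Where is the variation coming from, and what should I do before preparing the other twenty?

Most of the scatter is counting statistics, with one real outlier. Counts of 14, 19 and 22 fit a mean of 18 with a Poisson spread of about 4, but 47 does not. I suspect a clump of active grains, a settled layer or, if that section is thicker than about 100 µm, false hotspots from air pockets. Gamma counts on 50 g would miss clumping, since each alpha image samples only milligrams.

Look at the third map first. Clustered or banded spots suggest clumping or settling. Extra spots that are all faint suggest air pockets, or that day's background or gain shifting across your fixed threshold. Plot each spot's counts against time from the existing runs. Real grains are steady within counting noise, air pockets tend to rise for hours and plateau, and dust or electronic discharges fade. Check rising spots for pits under a microscope.

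Then clean all four and run them together with a resin blank. If 47 drops to about 20, blame the run or surface contamination. Both grains and air pockets can return in the same places, so if they do, regrind below 100 µm and recount. A persistent excess of steady spots points to the scoop or batch rather than embedded polishing debris.

For the other twenty, gently break up lumps, riffle split, and use a fixed powder-to-resin ratio in a stiff, vacuum-degassed paste. Cut vertically, polish identically to below 100 µm, and mix fresh and weathered material within every batch and run. Set thresholds relative to each section's diffuse background, and apply the same time check.

A twofold difference is within reach. Even at this scatter, ten sections per group gives roughly 80% power, provided field variation adds little. Take them from separate locations, and compare them by negative binomial regression, allowing for exposed area.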